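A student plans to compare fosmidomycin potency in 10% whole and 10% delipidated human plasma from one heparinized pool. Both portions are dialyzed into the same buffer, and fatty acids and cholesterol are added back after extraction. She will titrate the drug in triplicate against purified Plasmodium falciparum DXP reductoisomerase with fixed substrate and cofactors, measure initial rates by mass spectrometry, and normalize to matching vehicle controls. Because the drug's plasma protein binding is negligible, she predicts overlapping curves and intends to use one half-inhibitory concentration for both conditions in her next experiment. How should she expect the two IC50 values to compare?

Equal IC50 values require both equal free drug and an enzyme that responds similarly in the two mixtures. Negligible protein binding supports the first condition. Fosmidomycin is also small, charged and very hydrophilic, so it should not partition appreciably into lipoproteins. Adding back fatty acids and cholesterol does not restore phospholipids or intact lipoproteins, but that should scarcely change its free concentration.

Missing lipids could alter growth or drug uptake in living parasites. This assay, however, uses a purified soluble enzyme with a soluble substrate, so transport and metabolic compensation do not enter, and there is no evident lipid requirement for inhibition.

Reaction conditions deserve closer attention. Fosmidomycin competes with DXP, coordinates the active site metal and binds preferentially when NADPH is present. Unequal availability of those components could shift potency even after vehicle normalization. Yet both portions come from one pool, are dialyzed into the same buffer and receive the same substrate and cofactors. Dialysis should largely remove differences in small ions and water-soluble extraction residues, and heparin avoids the strong metal chelation of EDTA or citrate. Plasma enzymes might consume some substrate or cofactor, but tenfold dilution and initial rate measurements make a substantial difference unlikely. Slow onset of inhibition should affect both titrations alike under a common protocol.

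Finally, plasma lipids can suppress ionization, so equal amounts of product may give different mass spectrometry signals. Within each titration the plasma background is constant, making that effect approximately a fixed multiplier. Dividing by the matching vehicle control removes it without moving the midpoint of the curve.

None of these mechanisms gives a good reason to predict a shift. She can reasonably expect overlapping curves and IC50 values equal within experimental error, and can proceed with the planned comparison, anticipating one concentration for both conditions.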